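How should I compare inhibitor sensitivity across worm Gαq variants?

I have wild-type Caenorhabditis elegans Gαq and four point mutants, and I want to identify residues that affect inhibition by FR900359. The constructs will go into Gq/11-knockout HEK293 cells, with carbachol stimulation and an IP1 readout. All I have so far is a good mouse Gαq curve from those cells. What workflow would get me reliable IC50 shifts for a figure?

Best answer: Secure a wild-type response first, supplying the chaperone RIC-8A and extra M3 receptor together. Worm Gαq can be undetectable under conditions that suit the mouse protein. It can also stay that way with either helper alone, so sequential troubleshooting may eliminate the very two things you need. Without a response, there is no IC50 to measure.

1. Transfect 2.8 million cells in a 10 cm dish using 24 µg polyethylenimine with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector.
2. Alongside that, run Gαq with each helper singly and with neither, making up the DNA with vector. Give all four conditions their own no-Gαq control. Include mouse Gαq to show that the assay works.
3. Wait 48 hours and dispense 50,000 cells per well into a 384-well plate. Stimulate in LiCl buffer at 37 °C for 40 minutes, with a carbachol series reaching 100 µM.
4. Calculate response = stimulated IP1 concentration − unstimulated IP1 concentration. Accept conditions whose response increases with dose and exceeds their control across three independent transfections.
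5. Apply the same test to each mutant under the accepted conditions. For any flat construct, look at expression and localization before calling it inactive.
6. Take the carbachol dose for inhibition from your curves, as the response can peak below the top concentration.
7. Titrate FR900359, normalize to each construct's uninhibited response, and fit the curves. The shift is mutant IC50 divided by wild-type IC50.
8. Confirm by calcium mobilization. Report each assay's potency and agonist dose separately, since the potencies can differ severalfold or more.

The combination can support C. elegans Gαq, but whether that protein needs both helpers is not established. Results also conflict between labs, so use step 2 to check it in your hands.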